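A culture can have ample fuel yet lack a supporting ingredient, and so seem incapable of something it can do.

In oxygen-limited fermentors, a Corynebacterium mutant that makes little acid grows poorly unless given urea. One possible reason is that ammonia is dosed to neutralise acid, so the mutant receives less nitrogen. An excellent producer can be discarded as sickly.

Likewise, fly larvae abandon yeast contaminated with Erwinia bacteria on nutrient agar, but stay on plain agar. The bacteria probably need fresh nutrients to make their repellent. In both cases, the provisions set the apparent ability.

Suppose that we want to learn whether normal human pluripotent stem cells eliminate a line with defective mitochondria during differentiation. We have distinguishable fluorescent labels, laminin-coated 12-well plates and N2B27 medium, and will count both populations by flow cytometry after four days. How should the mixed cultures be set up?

Packing the wells to maximise contact would raise demand on a fixed supply. The medium corresponds to the agar, and killing to the larvae's departure, so a shortage could make a vulnerable line look resistant.

In differentiating mouse embryonic stem cells, elimination requires proline, which represses the stress response that keeps defective cells alive. Crowding can protect them, probably by depleting it. Laboratories report mixed results, and in human cells this is only a suspicion.

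Borrow the mouse starting point of 20,000 total cells/cm², replacing a fixed volume of medium containing 0.2 mM proline daily. Unlike the fermentor, this system shouldn't simply be supplemented, since an extra 0.5 mM kills even normal mouse cells. Test twofold density steps on either side, each with density-matched monocultures, and measure proline in spent medium. Choose the density at which the mutant's expansion falls furthest below its monoculture value while monocultures stay healthy.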